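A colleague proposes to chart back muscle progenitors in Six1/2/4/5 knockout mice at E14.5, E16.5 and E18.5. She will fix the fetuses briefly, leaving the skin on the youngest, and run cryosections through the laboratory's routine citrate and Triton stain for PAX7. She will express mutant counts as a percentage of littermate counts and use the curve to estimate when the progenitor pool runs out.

The first time point is the weak spot. At E14.5, this protocol can stain littermates well and still miss quadruple knockout cells that cold acetone reveals. A false zero there would date the loss too early, or suggest that the pool never formed. The case for acetone is informal, so she should test it on her own material before staining the series.

She should also expect real loss. These progenitors differentiate prematurely, and even with acetone they are drastically reduced at E14.5 and undetectable by E18.5. The test therefore belongs at E14.5. At E18.5, all treatments could look equally blank and give false reassurance about citrate.

1. Within each age, she should dissect both genotypes identically, including any skin removal. Fixation in 4% paraformaldehyde at room temperature takes 15 minutes at E14.5 and 30 at E18.5. At E16.5, she should choose one time for both genotypes. It isn't known whether skinning removes the staining problem.
2. She should divide adjacent 10–12 µm E14.5 sections among citrate (pH 6, 95°C, 15 minutes, with 20 minutes of cooling), acetone (−20°C, 10 minutes, with 10 minutes of air-drying) and the combination.
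3. After blocking in 0.5% Triton containing 5% horse serum, she should stain them alongside no-primary controls. Only nuclear signal absent from both those controls and the citrate-only sections counts in acetone's favor.
4. Wherever the count is zero, she should check an independent progenitor marker. Neither Pax7 RNA, which may fall with the protein, nor a lineage reporter, which persists in differentiated cells, is sufficient by itself.

The plan should proceed once that comparison is done. If acetone or the combination recovers more cells, she should use it for both genotypes throughout the curve, and otherwise retain citrate. She should mark the pool as exhausted only at ages where the independent marker agrees.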